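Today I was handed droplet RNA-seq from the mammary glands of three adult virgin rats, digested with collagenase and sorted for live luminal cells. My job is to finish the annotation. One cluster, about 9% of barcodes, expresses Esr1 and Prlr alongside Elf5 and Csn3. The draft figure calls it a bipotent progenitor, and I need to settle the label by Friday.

Those programs belong to cells that touch. Nine percent exceeds our loading-based doublet rate, but that figure ignores undigested pairs, which can survive sorting and lift estimates to around 30%.

For each rat, I'll average normalized expression within each parent, then average the two profiles. Does the cluster match this synthetic doublet at a correlation of at least 0.99, better than it matches either parent? If it also has higher counts than both, no private markers, and concentrated DoubletFinder calls, I'll remove it as putative doublets. Otherwise, I'll request staining before naming it.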